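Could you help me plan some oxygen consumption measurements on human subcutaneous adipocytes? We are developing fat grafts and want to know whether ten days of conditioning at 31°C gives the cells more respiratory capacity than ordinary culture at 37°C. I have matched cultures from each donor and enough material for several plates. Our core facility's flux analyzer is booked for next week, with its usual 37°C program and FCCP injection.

Book a second run at 31°C, and put conditioned and ordinary cells from each donor into both runs. In mouse adipocytes, cool adaptation raises basal respiration at either temperature, but the accompanying gain in maximum can be concealed at 37°C. The usual program alone might lead you to discard a treatment that works. That evidence comes from one laboratory, so your paired runs must establish whether human cells behave similarly.

1. Let each plate settle for about 90 minutes without CO2 at its run temperature.
2. Titrate FCCP in all four conditions, starting at 1 µM, and finish with rotenone and antimycin.
3. Deduct the final rate from the initial and peak rates, and divide by DNA content. The difference between these corrected rates is the reserve.
4. Test the interaction of culture and run temperatures separately for basal rate, maximum and reserve, accounting for donor.

If conditioning improves the maximum only in the cooler run, suspect masking. Seek confirmation from mitochondrial DNA per nuclear genome, respiratory complex subunits and ADP-stimulated respiration in isolated mitochondria.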